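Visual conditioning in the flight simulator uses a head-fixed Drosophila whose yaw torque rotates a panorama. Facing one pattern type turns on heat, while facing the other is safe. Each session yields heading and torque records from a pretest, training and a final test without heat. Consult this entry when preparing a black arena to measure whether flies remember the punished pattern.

1. Center the patterns above the eye's equator. Use +20° for color, a mean of +10° for bars differing in vertical position, and tentatively +20° for orientation. This is the key decision, because patterns at or below eye level can give near-zero memory while discrimination and heat avoidance persist. The mechanism is unknown.

2. Convert angles to heights above the eye with R × tan(elevation), where R is the cylinder radius. For color, space four alternating bars 90° apart, each 40° wide and 20° high. Edges at 0.176R and 0.577R give the required span.

3. Measure and level every head under a scaled eyepiece, with the clamp oriented as in the rig. Frontal retinal elevation is about pattern elevation minus upward pitch, so careless mounting can undo step 1. Tilting cannot fully replace raising the patterns, as lateral images barely move.

4. Pilot −20° to +30° in 10° steps with separate flies, since the starting angles come from young females of one strain in one apparatus.

5. Choose by heat-off preference, (safe time − punished time)/total time, because escaping heat does not prove memory. Compare elevations with a Kruskal-Wallis test, then confirm in fresh flies to guard against a lucky winner.

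6. If memory is weak, recheck the geometry, then Fourier-transform the pretest heading histogram. Calculate 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. A value near one suggests no spontaneous pattern preference.

7. Also low-pass filter training torque at 6 Hz and count spikes beyond three standard deviations from zero. Calculate (punished-quadrant rate − safe-quadrant rate)/overall rate. On black, this tends to peak where memory does.

8. Pilot again if you switch to white, because these angles do not transfer. Fixation there is best around −10° to −20°, with no established memory advantage. Bars straddling eye level can also create a lower-bar preference that overwhelms training.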